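Why might the hardest-hit cells give the weakest signal? In fly larval tissue, prolonged activation of a death gene followed by recovery leaves a stress reporter strong in survivors but faint in dying cells, probably because dying depletes it. Only survivors seem to respond.

Similarly, cultured cells fused by a fluorescent virus stop glowing as they die. They are scored as uninfected unless someone looks for their clustered nuclei. In each case, severe injury appears to remove the evidence used to detect it.

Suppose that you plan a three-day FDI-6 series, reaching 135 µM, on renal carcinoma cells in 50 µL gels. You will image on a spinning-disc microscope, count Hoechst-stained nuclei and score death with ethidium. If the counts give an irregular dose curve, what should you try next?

Detection here relies on something the treatment can damage, so badly affected cells may drop out. Hoechst, like those reporters, can fail, exaggerating cell loss, while fragments inflate counts. Nuclei therefore cannot be the fallback. For unknown reasons, your top dose can leave about half of cells without visible nuclei, and ethidium may not mark them.

1. Stain with 2 µM calcein-AM and 4 µM ethidium homodimer-1 for 30 minutes, including 5 µg/mL Hoechst for the last eight.
2. Segment calcein bodies without nuclear seeds, and add dead cells.
3. Assign DNA to bodies, keeping those with none.
4. Report total cells and the fractions with fragmented or undetectable nuclei.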